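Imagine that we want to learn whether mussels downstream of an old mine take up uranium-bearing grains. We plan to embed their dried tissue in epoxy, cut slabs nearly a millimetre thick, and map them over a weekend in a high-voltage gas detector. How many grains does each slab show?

You can't simply count dots. With mineral samples in thick epoxy, air pockets give false ones on the BeaQuant. On average these strengthen for hours and then plateau, while long-lived grains hold constant and dust fades.

For mussels, start by polishing below roughly 100 µm, then check that those patterns carry over. Slice the run into 25 equal periods and plot each dot's share of counts per period. Include confirmed grains, faint ones too, pockets far from grains, and an intact blank. Reject strengthening dots as probable artifacts only when the pockets strengthen and the grains and blank stay level.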